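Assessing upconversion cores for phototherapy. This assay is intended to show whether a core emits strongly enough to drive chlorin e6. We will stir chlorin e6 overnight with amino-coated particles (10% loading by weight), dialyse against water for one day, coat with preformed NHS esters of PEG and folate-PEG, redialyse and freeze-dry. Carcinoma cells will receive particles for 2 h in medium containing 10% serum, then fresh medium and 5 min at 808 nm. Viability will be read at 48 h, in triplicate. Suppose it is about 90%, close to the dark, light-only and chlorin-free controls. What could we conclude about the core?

Your readout tests the core only if chlorin e6 is still beside it during irradiation, so I would follow the chlorin. Stirring its carboxylic acids with amino-coated particles without an activating agent gives adsorption through ion pairing and hydrophobic contact, with essentially no amide formation. That may survive dialysis against water and look like successful loading. The preformed NHS esters then attach PEG, but do not couple chlorin, and they consume amines that were holding it. More may leave during the second dialysis.

The largest loss probably comes in the medium. Salt screens the remaining attraction, and serum supplies roughly tens of micromolar albumin, which binds chlorin e6 well. Two hours could strip much of the load, which you then discard with the medium. Endosomal acidity might alter binding further, but the main loss would already have happened. Released chlorin that enters cells contributes little, because it barely absorbs at 808 nm and efficient energy transfer requires nanometre proximity. Poor particle uptake could also give this result, and your controls distinguish neither problem from weak emission.

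You could therefore conclude only that this formulation was ineffective under these conditions. The core may be adequate, and chlorin loss is my leading explanation. Incubate particles in complete medium for two hours, pellet them, and measure chlorin in both fractions. Then attach chlorin covalently using EDC/NHS before PEGylation, confirm retention and cellular uptake, and measure singlet oxygen generation at 808 nm without cells before judging the core.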